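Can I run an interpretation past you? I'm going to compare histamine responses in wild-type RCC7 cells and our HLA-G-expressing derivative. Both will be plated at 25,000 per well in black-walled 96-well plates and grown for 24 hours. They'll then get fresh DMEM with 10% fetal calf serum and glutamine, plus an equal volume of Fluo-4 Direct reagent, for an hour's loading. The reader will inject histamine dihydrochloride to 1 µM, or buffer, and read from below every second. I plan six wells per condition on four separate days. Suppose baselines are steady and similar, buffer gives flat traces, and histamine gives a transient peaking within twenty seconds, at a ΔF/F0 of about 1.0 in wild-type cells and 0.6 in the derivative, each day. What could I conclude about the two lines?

Fluo-4 Direct is designed for loading in complete medium. Its background suppressor and any probenecid reach both lines equally, but the dye also buffers calcium, and unequal loading or background could alter ΔF/F0. Dividing by baseline removes most dependence on cell number and dye content, and the steady, similar baselines make a loading or leakage difference large enough to explain a 40% gap unlikely.

Serum can contain amine oxidase activity, but histamine is injected freshly and acts within seconds in the same medium, leaving little time for degradation. The acid from 1 µM dihydrochloride is negligible in buffered medium. Injection shear could itself trigger calcium release or lift cells off the plate, but the flat buffer traces exclude a meaningful contribution.

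The supported conclusion is that both lines respond to 1 µM histamine and that the derivative reproducibly gives a smaller calcium transient, about 40% lower in peak ΔF/F0. This is a real difference between the lines under these conditions, although fluorescence is not strictly proportional to calcium concentration. Attributing it to HLA-G itself, rather than to how the derivative was made or selected, would take a matched vector control or HLA-G knockdown.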